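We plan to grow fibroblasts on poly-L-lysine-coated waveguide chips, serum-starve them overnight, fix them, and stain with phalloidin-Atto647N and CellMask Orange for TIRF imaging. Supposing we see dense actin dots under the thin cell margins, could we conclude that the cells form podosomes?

Your conclusion would rest on one label used in the company of another. A stain that is clean alone can leave deposits when paired, and surface illumination makes anything on the support conspicuous. Here, deposits would resemble the very structures you seek, so you could report podosomes in cells that have none.

With tissue sections on these chips, phalloidin plus CellMask produces bright spots that phalloidin alone does not, for unknown reasons. Atto565 conjugates do it too, so Atto647N stickiness isn't the explanation. For cultured cells this is only a suspicion, which you can test by imaging a phalloidin-only chip at identical settings. Dots that require CellMask are probably artifacts, while any that persist need another explanation, possibly podosomes. Count on phalloidin-only chips, and use CellMask on separate ones. It binds the chip itself, so bleach through the waveguide until the background levels off before recording membranes.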